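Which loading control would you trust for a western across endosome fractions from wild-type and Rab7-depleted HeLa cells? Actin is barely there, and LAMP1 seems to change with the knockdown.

I'd trust total protein on the membrane over any single antibody. Use a fluorescent total protein stain or stain-free imaging before blocking, and quantify the whole lane. Ponceau works if you have several micrograms per lane, but it struggles with dilute fractions.

Neither observation suggests that anything is wrong. Actin is largely left behind in a clean endosome prep, and Rab7 depletion alters late endosomes and lysosomes, so LAMP1 can change in both amount and density.

How to load depends on the question:

- To see where your protein goes, start with equal amounts of postnuclear supernatant protein and load equal volumes of every fraction. Express each band as a percentage of the sum across the gradient. Equal protein loading would distort that distribution.
- To compare one pooled endosome fraction between conditions, load equal protein, typically 5 to 10 µg, and normalise to the stain.
- To see whether overall abundance changes, run 10 to 20 µg of each input alongside. Actin or GAPDH is fine there, and you can confirm the knockdown in the same lanes.

If a reviewer wants an antibody control, transferrin receptor is a reasonable choice for early and recycling fractions, provided you show that it holds steady against total protein in your cells. Treat it and EEA1 mainly as markers of fraction identity. I wouldn't normalise to LAMP2, CD63, cathepsin D or the mannose 6-phosphate receptors, since all can respond to Rab7 loss. Calnexin and TOM20 will show whether ER or mitochondrial contamination differs, which matters because contaminants count towards total protein.

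If the fractions are too dilute to stain, concentrate them by TCA or methanol/chloroform precipitation, first spiking each with the same amount of a foreign protein such as GST to track recovery. Keep the conditions you are comparing on one membrane, and check linearity with a twofold dilution series. Blot the whole gradient at least once, because a shifted peak can look like a loss in a single fraction.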